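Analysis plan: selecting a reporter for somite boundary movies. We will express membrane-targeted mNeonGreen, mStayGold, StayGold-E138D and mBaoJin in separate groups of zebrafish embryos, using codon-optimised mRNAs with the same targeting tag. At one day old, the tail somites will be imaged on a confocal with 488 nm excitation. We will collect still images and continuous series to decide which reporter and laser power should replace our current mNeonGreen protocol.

Starting signal will be assessed before fading. All three variants outlast mNeonGreen at equal power, so bleaching curves alone would conceal an important difference. We expect mStayGold to be about as bright as mNeonGreen, E138D about half as bright, and mBaoJin also dimmer.

Each one-cell embryo will receive 40 pg of green mRNA and 40 pg of membrane-targeted mScarlet3 mRNA to control for injected volume. From stills taken at identical settings, we will calculate (mean green − green laser-off background) / (mean red − red laser-off background), averaged within each embryo. Relative brightness will be each construct's mean divided by the mNeonGreen mean. A low value will not tell us whether less protein is made or each molecule performs worse.

For E138D, we will double the power. For mBaoJin, we will try standard power divided by relative brightness and check that the signal is restored. Bleaching will then be compared from matched starting signals, with embryo health recorded.

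We will adopt mStayGold at our present power, provided its ratio matches that of mNeonGreen.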